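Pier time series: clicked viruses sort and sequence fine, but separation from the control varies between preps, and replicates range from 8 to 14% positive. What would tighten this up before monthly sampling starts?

My best bet is variable click efficiency and dye background, which move dim viruses across your gate. To locate the variation, split one labeled sample into three clicks and run each three times. Differences between runs implicate the cytometer, and differences between clicks implicate chemistry or cleanup. If both are tight, look at incubation and concentration.

I'd standardize these, in order:

1. Use a long, oxygen-free click with dilute dye. Viruses sit near the detection limit, and this can brighten them and lower background. Exchange into the same EDTA-free buffer at similar virus concentrations, and bubble solutions with argon, because oxygen exhausts the ascorbate and active copper. Use 0.5 mM copper premixed with 2.5 mM THPTA, 0.1 µM AF647 picolyl azide, 25 mM aminoguanidine and 25 mM fresh ascorbate, added last. Allow six hours in the dark at room temperature in nearly full, closed tubes without shaking. Some waters may need only 30 minutes, so first split labeled and control samples between both times and check separation, replicate spread and viral contig recovery. Then keep the click identical all series.

2. Control the background. Spin the dye stock to remove aggregates, fix the number and volume of washes, and process a virus-free blank. Add a wash if that blank shows positives.

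3. Give each prep its own no-analog control, clicked for the same time. Gate by a fixed rule, such as its 99.5th percentile, and subtract the control's positive fraction.

4. Hold acquisition steady with beads and a fixed threshold and flow rate. Check that twofold dilution halves the event rate without changing the percentage positive, and dilute further if it doesn't. Collect at least 10,000 viral events.

5. Match the incubations. Use triplicate bottles with the same analog dose, duration and start time, at ambient seawater temperature, and record the tide.

Before starting, freeze single-use aliquots of one large labeled sample and its control at −80 °C, enough for the whole series. Clicking a pair with every batch lets you distinguish a seasonal change from a bad prep.

If day-to-day variation persists, freeze the monthly samples and click them in a few randomized batches, after checking recovery from thawing. If the spread is between bottles, add replicates, since at present a change of a few percentage points would be hard to detect.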